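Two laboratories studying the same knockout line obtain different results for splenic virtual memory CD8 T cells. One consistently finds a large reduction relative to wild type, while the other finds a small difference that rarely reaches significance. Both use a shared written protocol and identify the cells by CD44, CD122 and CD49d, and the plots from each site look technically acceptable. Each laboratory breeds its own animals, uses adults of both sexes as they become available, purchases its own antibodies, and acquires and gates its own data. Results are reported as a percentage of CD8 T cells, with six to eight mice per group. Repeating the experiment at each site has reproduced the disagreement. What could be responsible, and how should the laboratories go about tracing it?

My first suspect is the mice, particularly their ages, followed by gating. Virtual memory frequency rises substantially with age, so using adults as available can exaggerate or hide a genotype effect. The gate also captures Ly49-positive regulatory CD8 cells, which tend to peak in middle age. If the knockout spares them, they could mask the loss at the site using older mice. Reproducible disagreement suggests a systematic difference, which further repeats will not resolve.

I would trace it in this order, starting with the cheapest steps:

1. Pool the existing records. Plot each mouse by age, sex, genotype and site, and test the genotype-by-site interaction, since significance at only one site does not establish a difference. Note whether the wild types or the knockouts disagree. If adjusting for age and sex closes the gap, match on both.
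2. Exchange blinded data files. CD49d and CD122 boundaries are subjective, and acceptable plots can give quite different numbers, especially if the knockout lowers CD122 expression. If the result follows the analyst, agree on a template anchored to naive cells and fluorescence-minus-one controls.
3. Split spleens from three or four mice per genotype and stain at both sites, holding the home portion cold for the same time as the shipped one. If the result follows the staining site, standardize clones, fluorochromes and titrations, with bright dyes for CD122 and CD49d. Add anti-Ly49C/F/I/H (clone 14B11, assuming a B6 background) and count both fractions in each mouse. The regulatory cells may not matter in every line or colony, so check whether the sites agree better on Ly49-negative cells alone.
4. If the result follows the colony, confirm genotypes, check background with a SNP panel and compare health reports. Separately bred wild types can differ from knockouts in both substrain and microbiota, so use littermates from heterozygous crosses. Should littermates still disagree, rederive one stock into both facilities to separate genetics from environment. The phenotype may truly depend on housing.

For the definitive comparison, use littermates aged 8 to 12 weeks, balanced for sex, with shared antibodies and one blinded analyst. Size the groups from the pooled variance, as six to eight mice can miss a moderate effect. Report cells per spleen for naive, virtual memory (split by Ly49) and conventional memory subsets too, because expansion of another subset lowers the virtual memory percentage without any cells being lost.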